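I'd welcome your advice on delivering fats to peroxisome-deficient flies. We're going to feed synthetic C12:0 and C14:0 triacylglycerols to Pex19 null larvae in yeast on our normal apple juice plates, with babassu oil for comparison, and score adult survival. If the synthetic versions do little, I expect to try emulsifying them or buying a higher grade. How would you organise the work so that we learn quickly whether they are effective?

I would change the plates before touching the formulation. Normal fly agar contains nipagin, and both synthetic fats look ineffective in this mutant when it is present. They improve survival once it is omitted. Babassu oil works despite the preservative, which would encourage you to chase a delivery problem you may not have.

First, prepare fresh nipagin-free medium with 25% apple juice, 2.5% sucrose and 2% agar. Next, blend each fat at an initial 5% into newly made paste, using 42 g of yeast to 10 ml of tap water.

Run plain paste, babassu oil and both synthetic fats on that medium. The plain-fed mutants show what survival is without a supplement, and a parallel set of healthy larvae on all four diets exposes any toxicity. Give each condition five plates of 25 first instars. Track microbial growth, compare the fractions reaching adulthood with plates as replicates, and include the medium in your report.

Put the emulsions and the new purchase on hold, and run your existing fats this way first.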